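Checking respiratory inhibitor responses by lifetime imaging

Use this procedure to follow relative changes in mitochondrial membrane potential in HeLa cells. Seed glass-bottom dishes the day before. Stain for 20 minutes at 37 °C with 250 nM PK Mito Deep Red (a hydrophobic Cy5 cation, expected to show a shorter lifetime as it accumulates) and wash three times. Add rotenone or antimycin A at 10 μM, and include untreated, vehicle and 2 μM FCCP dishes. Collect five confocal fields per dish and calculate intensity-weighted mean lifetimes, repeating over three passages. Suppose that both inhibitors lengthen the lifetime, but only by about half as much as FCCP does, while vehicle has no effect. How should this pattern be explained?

I read a longer lifetime as less crowding and self-quenching of the dye, so I first ask whether that signal is really mitochondrial. A hydrophobic dye could enter other membranes, and this background wouldn't cancel exactly, because its share grows as mitochondria release dye. To explain the result, though, it would have to supply a substantial fraction of the photons and respond to two different respiratory inhibitors independently of potential. With a strongly accumulated cation, three washes and an inactive vehicle, I find that unlikely. Dye that relocates after depolarization is still reporting depolarization.

I also wonder whether FCCP is a fair yardstick. It dissipates proton gradients elsewhere too, but a permanent cation should be fairly indifferent to organelle pH. More relevantly, accumulation depends exponentially on voltage and my mean favors brighter, unquenched molecules, so I can rank the responses but cannot equate half the shift with half the voltage.

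I would explain the pattern as partial depolarization by the inhibitors and near-complete collapse with FCCP. When respiration stops, HeLa cells still make glycolytic ATP, and ATP synthase runs backward to sustain some potential. FCCP short-circuits that pumping as well. Adding oligomycin to either inhibitor should push the lifetime toward the FCCP value.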